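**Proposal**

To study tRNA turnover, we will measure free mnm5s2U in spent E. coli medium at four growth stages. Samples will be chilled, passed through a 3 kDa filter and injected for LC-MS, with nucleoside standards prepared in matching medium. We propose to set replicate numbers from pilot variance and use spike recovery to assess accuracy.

**Review**

Counting one form of an unusual molecule makes me ask whether preparation creates others, as hot base can create extra stereoisomers when amino esters are coupled. That requires a reactive step. For mnm5s2U, digesting tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase can yield an unidentified product 154 Da heavier, causing a shortfall that replication and free spikes do not reveal.

These samples, however, are only chilled and filtered. The analyte is already free, so the spike undergoes the same handling and is a fair test of recovery.

I support the design as written. Spike before filtering, quantify the protonated nucleoside at m/z 304.096, and let the pilot variance determine the number of cultures.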